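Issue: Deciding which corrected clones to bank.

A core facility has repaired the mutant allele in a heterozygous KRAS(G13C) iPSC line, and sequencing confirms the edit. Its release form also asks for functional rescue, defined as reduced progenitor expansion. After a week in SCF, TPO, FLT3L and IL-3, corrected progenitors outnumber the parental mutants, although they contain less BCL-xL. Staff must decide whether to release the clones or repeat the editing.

Keep the clones and revise the release test. Successful correction can produce exactly these counts, because IL-3 puts G13C progenitors at a disadvantage. Their better survival and cycling emerge in SCF plus FLT3L alone. Requiring reduced expansion in rich medium could reject every properly repaired clone.

The protein result is compatible with this reading. BCL-xL is measured in cells that lasted the week and does not reveal how many were lost.

To retest, sort lineage-negative CD34+CD43+ cells from the parent and each clone. Seed equal numbers into SCF plus FLT3L, with or without IL-3, and into the original medium. On day seven, multiply viable events by beads added and divide by bead events. Rescue predicts a parent-to-clone ratio above one in the lean medium and below one with IL-3. Confirm with EdU and Annexin V/7-AAD, leaving dying cells in the analysis.

This behavior has not been consistent across laboratories. Reproduce it in several differentiations, ideally with an established isogenic pair, before making it a release requirement.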